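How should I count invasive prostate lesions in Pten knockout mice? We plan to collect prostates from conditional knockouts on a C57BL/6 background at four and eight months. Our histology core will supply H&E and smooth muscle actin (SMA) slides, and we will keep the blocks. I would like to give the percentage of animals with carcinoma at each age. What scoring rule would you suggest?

The common rule equates a missing SMA sheath with carcinoma, but a gland can lose that sheath without visibly invading. In FVB Lo-MYC mice, cribriform prostatic intraepithelial neoplasia (PIN) often has almost no SMA and usually still has some basal cells. Criteria from that model aren't established for Pten knockouts, so check for the same pattern in yours.

Stain neighboring sections with H&E, for SMA, and for keratin 5 or p63, with benign glands as positive controls. Wherever SMA fades, look for epithelium entering stroma. Bridged lumens without that extension count as PIN. Buds entering stroma through SMA gaps count as apparent microinvasion, with or without basal cells. Infiltrating glands lacking basal cells, confirmed on a deeper section, count as unequivocal carcinoma.

This is a practical starting point with no demonstrated gain in accuracy. Even in Lo-MYC, it is unsettled whether a gland with a complete SMA gap and surviving basal cells has started invading. Record those gaps, describe your criteria as borrowed, and give separate percentages for the two invasive categories at each age.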